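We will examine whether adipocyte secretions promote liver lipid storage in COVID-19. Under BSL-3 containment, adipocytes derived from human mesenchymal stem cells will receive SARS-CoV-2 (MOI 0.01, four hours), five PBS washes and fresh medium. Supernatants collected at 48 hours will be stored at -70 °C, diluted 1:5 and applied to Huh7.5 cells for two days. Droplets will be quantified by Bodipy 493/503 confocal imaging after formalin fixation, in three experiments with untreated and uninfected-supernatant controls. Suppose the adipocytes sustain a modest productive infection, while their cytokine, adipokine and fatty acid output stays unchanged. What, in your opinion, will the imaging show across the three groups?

Nothing in this protocol removes or inactivates virus before the supernatant reaches the liver cells. The five washes remove most of the inoculum, but productively infected adipocytes then release new virions for 48 hours. Storage at -70 °C preserves infectivity, and a fivefold dilution lowers the titre by less than one log.

That would matter little if the recipient cells resisted infection. Huh7.5 cells, however, are permissive to SARS-CoV-2 and have defective RIG-I signalling, and two days allows several rounds of replication from a modest input. Infection itself alters lipid metabolism and promotes droplet accumulation. Only one group receives virus, and it pushes the readout in the same direction as the proposed adipocyte effect.

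I would therefore expect the most Bodipy signal, as more or larger droplets, in cells given supernatant from infected adipocytes. Untreated cells should show their usual baseline droplets. Cells given uninfected supernatant should be near that baseline, or slightly above it because of diluted adipocyte fatty acids. The size of the increase in the infected-supernatant group will depend on how many liver cells become infected.

This pattern would not demonstrate that adipocyte secretions promote liver lipid storage. With cytokine, adipokine and fatty acid output unchanged, direct infection is the most likely explanation. An unmeasured mediator remains possible, but neither existing control can distinguish it from virus.

The design needs a group in which the supernatant is treated with neutralising anti-spike antibody, alongside an isotype control, or is UV-inactivated with loss of infectivity confirmed. Uninfected supernatant should receive the same treatment. The Huh7.5 cells should also be co-stained for nucleocapsid or double-stranded RNA. I expect viral staining in the cultures with extra droplets, and a return to roughly the uninfected-supernatant level once infectivity is blocked. Only an increase that survives that step would support a secreted mediator.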